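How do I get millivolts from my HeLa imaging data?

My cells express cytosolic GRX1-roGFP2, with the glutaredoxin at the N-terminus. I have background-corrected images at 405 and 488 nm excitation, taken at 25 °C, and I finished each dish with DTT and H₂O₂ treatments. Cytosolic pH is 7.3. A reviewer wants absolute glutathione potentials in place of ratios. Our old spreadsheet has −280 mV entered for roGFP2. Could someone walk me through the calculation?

Change that spreadsheet entry before you calculate anything. The value −280 mV describes free roGFP2, whereas the midpoint of your fusion is about −290 mV. Keeping the old number would make every result roughly 10 mV too oxidizing.

People often carry it over because glutaredoxin is a catalyst and catalysts cannot shift equilibria. However, attaching a domain makes a different protein, whose disulfide can have a different stability. The evidence for the size of the shift is limited and the mechanism is unproven, so measure it if you can.

1. Purify the free and fused sensors. Incubate them side by side for 2–3 hours in degassed pH 7.0 buffer containing graded mixtures of reduced and oxidized DTT. At 25 °C, each mixture has a potential in mV of −323 + 12.85 ln([oxidized DTT]/[reduced DTT]).

2. Obtain the fully reduced and fully oxidized 405/488 ratios, Rred and Rox, with DTT and H₂O₂. Calculate k as oxidized over reduced intensity at 488 nm. Each ratio R then gives an oxidized fraction, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].

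3. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to find each protein's midpoint, E°′. Expect the fusion's curve to lie further negative. If you cannot titrate, adopt −290 mV.

4. Calculate OxD for your cells, using the endpoints and k from your dishes.

5. Put cellular OxD and the fusion's midpoint into the same equation, then subtract 59.16 × (pH − 7), which is 17.7 mV for you. An OxD of 0.30 would give about −319 mV, where your spreadsheet would have said −309 mV.

Distrust values outside roughly 10–90% oxidation, and confirm borderline ones with an overlapping sensor and its own midpoint. Tell the reviewer which midpoint and pH you used. Any treatment differences measured with this one construct stay the same, because the offset cancels.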